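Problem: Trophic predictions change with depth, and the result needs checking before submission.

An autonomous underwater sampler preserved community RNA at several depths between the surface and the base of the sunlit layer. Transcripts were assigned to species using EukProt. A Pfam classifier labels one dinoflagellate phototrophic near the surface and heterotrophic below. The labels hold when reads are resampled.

Possible cause: Transcripts poorly represented in the reference drop out of the bin and appear unexpressed. This can create or conceal a depth pattern, and every resample inherits the omission.

Action: Bin the same proteins against a second database, such as PhyloDB, ideally with different source transcriptomes for this species. Change nothing else and reclassify. For both bins, compare photosynthesis and carbon fixation expression with catabolic pathways down the water column. Report a predicted transition only when both databases show it and the pathways fit. Otherwise, mark it unresolved. Only feeding measurements can confirm it.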